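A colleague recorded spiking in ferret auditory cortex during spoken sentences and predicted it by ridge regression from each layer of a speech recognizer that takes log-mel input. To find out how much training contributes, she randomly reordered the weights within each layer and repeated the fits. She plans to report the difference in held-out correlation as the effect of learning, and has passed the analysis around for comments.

The regressions are fine, but the control needs replacing. Trained weights are typically larger than initial ones, and scrambling them can destroy stimulus information, probably by saturating units. The small weights of a new network usually pass most of that information along. Her difference may therefore count damage as learning.

She should instantiate the recognizer with its default initialization under several seeds, keeping the log-mel preprocessing and loading neither trained weights nor normalization statistics. She should also run the same regression, with the same lags, on the log-mel input itself. Early untrained layers ought to score about as well. If they fall far short, she should look for saturated or silent units.

The figure to report is trained minus re-initialized, beside a spectrogram baseline chosen on validation data from candidates including a cochleagram and log-mel. With spectrogram input, that benefit may be modest. The shuffling penalty has little direct evidence behind it and varies with the stimuli, so she should measure her own as re-initialized minus shuffled.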